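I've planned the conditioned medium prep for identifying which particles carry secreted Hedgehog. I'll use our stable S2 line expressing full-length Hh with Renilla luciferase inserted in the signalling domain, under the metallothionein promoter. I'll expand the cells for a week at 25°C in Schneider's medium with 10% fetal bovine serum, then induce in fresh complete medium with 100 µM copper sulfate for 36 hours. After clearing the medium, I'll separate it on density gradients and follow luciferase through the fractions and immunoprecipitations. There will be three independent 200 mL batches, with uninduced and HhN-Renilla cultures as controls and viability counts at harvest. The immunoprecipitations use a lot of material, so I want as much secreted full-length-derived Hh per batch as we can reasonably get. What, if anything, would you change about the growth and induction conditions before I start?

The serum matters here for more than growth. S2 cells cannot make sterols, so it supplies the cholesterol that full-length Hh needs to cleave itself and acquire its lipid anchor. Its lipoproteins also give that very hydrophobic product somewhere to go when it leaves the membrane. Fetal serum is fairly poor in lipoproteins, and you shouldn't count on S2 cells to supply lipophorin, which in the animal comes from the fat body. Which shortage should you address? Cleavage comes first, and a carrier outside the cell cannot collect precursor that is still in the endoplasmic reticulum. Serum that supports growth may leave too little sterol there to process an overexpressed protein efficiently, so you risk making plenty of fusion and maturing only part of it. HhN-Renilla would give no warning, because it needs no cleavage. Cholesterol can be supplied directly, whereas extra lipoprotein would load the experiment in favour of one candidate carrier.

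I would keep the serum, temperature, copper and timing, and add a water-dispersible cholesterol concentrate at its recommended culture strength throughout expansion and induction, including in the controls.

Try a few doses, including none, in small cultures first. If sterol is limiting, the processed share of Hh on a lysate blot and the secreted luciferase should both rise, while HhN secretion should not. Use the lowest dose that gives the full gain, and compare its gradient profile once with unsupplemented medium to check that the carriers have not shifted.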